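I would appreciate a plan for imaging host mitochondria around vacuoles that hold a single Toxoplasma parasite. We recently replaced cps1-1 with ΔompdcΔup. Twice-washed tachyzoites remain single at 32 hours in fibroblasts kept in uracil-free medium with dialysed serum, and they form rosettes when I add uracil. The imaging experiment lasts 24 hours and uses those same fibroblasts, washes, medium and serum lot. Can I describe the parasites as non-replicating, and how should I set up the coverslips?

Yes, you can call them non-replicating under these culture conditions.

A test with and without supplement can mislead when the parasite is headed somewhere with a different nutrient supply. ΔompdcΔup responds to far less uracil than cps1-1 does, which probably explains why it can multiply in immunodeficient mice while remaining auxotrophic. Before that kind of work, you would measure growth across a uracil series beside a strain the animals tolerate.

Your parasites will stay in the very cells, medium and serum you tested, for less time than you have already watched them. Whatever traces of uracil are present were also present in your check, and they did not support division. A titration would not change your decision, so proceed as usual.

1. Grow fibroblasts to confluence on coverslips and change them into your tested medium.
2. Filter freshly released tachyzoites, wash them twice as before, and count them.
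3. Infect at a low multiplicity so that most infected cells contain one vacuole. Rinse after one hour to remove free parasites and narrow the invasion window.
4. Include uninfected coverslips for baseline mitochondrial shape. Keep one infected coverslip with uracil in a separate well to confirm that the day's preparation can grow.
5. Fix at 24 hours, then stain for host mitochondria, a parasite surface marker and DNA.
6. Choose fields without looking at the mitochondrial channel, and acquire all images with the same settings.
7. Record the number of parasites in each vacuole and the fraction of its perimeter lined by mitochondria.
8. Repeat with three independent preparations, treating each preparation as one replicate.

In your methods, give the medium, the serum treatment and the observation period. The parasite counts from your own images will document that the vacuoles you measured held single parasites.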